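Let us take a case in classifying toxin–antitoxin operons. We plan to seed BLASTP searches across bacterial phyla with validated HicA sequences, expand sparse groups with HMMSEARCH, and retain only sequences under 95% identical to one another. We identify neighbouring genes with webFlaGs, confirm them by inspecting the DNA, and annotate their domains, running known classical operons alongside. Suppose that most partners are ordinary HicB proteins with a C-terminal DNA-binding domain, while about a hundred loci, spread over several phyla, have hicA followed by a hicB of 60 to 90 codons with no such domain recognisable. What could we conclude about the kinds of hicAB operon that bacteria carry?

Let's draw the classical HicB as two boxes, an N-terminal domain that neutralises HicA and a C-terminal domain that binds DNA. Our short proteins are about the size of the first box alone. Could we simply have collected broken copies, created by premature stops, frameshifts or sequencing errors?

If so, we would expect remnants of the second box downstream, ragged endpoints, and short proteins scattered among close full-length relatives. We have inspected the DNA, which is where such remnants and contig breaks would show up. We also have about a hundred loci across several phyla, filtered at 95% identity, so we are not repeatedly counting one damaged strain. To erase the class, most would have to be independent wrecks that kept hicA and a domain-sized piece of hicB. A few may be, but that is a poor explanation for the whole set. Translating the downstream DNA in all three frames would weed out stragglers.

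Could we instead be missing a divergent DNA-binding domain? Our classical controls show that we can detect the usual ones. More to the point, once the HicB fold occupies most of 60 to 90 residues, there is little room for another domain of roughly 40 or more.

So we can conclude that bacteria carry at least two hicAB architectures: the common classical form, and a widespread compact form whose HicB lacks the usual DNA-binding domain. We would predict that the short HicB still neutralises HicA but that the operon is regulated differently. Those functions need experiments, and our filtered counts do not measure natural prevalence.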